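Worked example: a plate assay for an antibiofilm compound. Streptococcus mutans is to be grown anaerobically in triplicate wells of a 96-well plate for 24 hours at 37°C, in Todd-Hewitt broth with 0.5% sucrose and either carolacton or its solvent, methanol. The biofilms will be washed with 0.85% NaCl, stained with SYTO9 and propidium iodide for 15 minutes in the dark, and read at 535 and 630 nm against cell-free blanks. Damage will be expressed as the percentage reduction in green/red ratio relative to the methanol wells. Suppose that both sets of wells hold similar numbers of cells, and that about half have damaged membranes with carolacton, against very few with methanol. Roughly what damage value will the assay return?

SYTO9 enters all the cells and makes them fluoresce green. Propidium iodide enters those with damaged membranes, where it displaces and quenches SYTO9. The methanol wells should therefore be strongly green, while the carolacton wells, with similar cell numbers but half of them damaged, should lose nearly half of that signal.

A ratio need not track the intact fraction in a straight line, so it is worth asking whether this one will in S. mutans. The curvature depends on how much the denominator changes. If damaged cells gave five times the 630 nm signal of intact cells, red would triple in the treated wells and the damage value would be roughly 80%.

That would require very little red signal from the controls, which is unlikely with the usual single excitation near 485 nm. This light excites propidium iodide rather weakly, the tail of SYTO9 emission reaches the red channel, and extracellular DNA in the biofilm binds propidium iodide in both sets of wells. Cell-free blanks remove neither of those last two contributions. As cells become damaged, their gain in propidium iodide signal is also partly offset by the loss of the SYTO9 tail. Red should thus change modestly, leaving the fall in green to drive the ratio.

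For a rough illustration, let the methanol wells read 100 green and 10 red, giving a ratio of 10. If damaged cells retain a tenth of their green signal, the treated wells read 55 green. With red between 10 and 13, their ratio is between 5.5 and 4.2, and the damage value, 100 × (1 − treated ratio/control ratio), is between 45% and 58%. That spread limits the precision but leaves the interpretation unchanged.

The assay should return a damage value of roughly 50%.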